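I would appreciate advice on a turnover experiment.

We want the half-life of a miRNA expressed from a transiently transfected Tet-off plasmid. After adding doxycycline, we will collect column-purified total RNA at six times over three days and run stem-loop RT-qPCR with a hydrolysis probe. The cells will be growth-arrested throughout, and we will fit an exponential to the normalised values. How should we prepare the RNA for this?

Dilution by cell division often spoils such curves, but your cells will be arrested.

The difficulty is that you switch off a source without removing it. If the source itself registers in a measurement, it forms a floor beneath the decay, and takes a growing share as the real signal fades.

Doxycycline stops transcription but leaves the plasmid, which can accompany RNA through the column. If it outlasts the miRNA, late points will read too high, and you could report an excessive half-life or a protected pool that isn't there.

Stem-loop assays can detect the DNA that encodes a precursor, probe notwithstanding. Most of this signal requires reverse transcription, probably because the enzyme also uses DNA as a template, so an empty no-RT well won't reveal the floor.

For every time point, combine 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer and 40 units of RNase inhibitor in 20 µL. Incubate for an hour at 37°C, add EDTA to 5 mM, heat at 75°C for 10 minutes, and chill. Remeasure, then reverse transcribe 10 ng. Include mock-treated aliquots of the first and last samples. If DNA creates a floor, digestion should lower the last proportionally more.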